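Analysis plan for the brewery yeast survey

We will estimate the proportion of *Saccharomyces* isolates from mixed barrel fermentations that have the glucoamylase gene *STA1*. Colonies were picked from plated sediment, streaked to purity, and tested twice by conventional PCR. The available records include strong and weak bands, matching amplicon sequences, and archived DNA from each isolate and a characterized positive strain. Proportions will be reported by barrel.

Weak bands in isolates from mixed sediment may reflect trace template, which neither restreaking nor amplicon sequencing excludes. We will therefore count carriers by qPCR against single-copy *ACT1*, with negative controls. We will calculate R = E_STA1^ΔCq_STA1 / E_ACT1^ΔCq_ACT1, where E is the measured amplification factor per cycle and ΔCq is the positive strain's Cq minus the isolate's. Values near 1, allowing for ploidy, will count, whereas values around 0.001 or lower will not. These provisional boundaries will be checked by sequencing representative and intermediate genomes.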